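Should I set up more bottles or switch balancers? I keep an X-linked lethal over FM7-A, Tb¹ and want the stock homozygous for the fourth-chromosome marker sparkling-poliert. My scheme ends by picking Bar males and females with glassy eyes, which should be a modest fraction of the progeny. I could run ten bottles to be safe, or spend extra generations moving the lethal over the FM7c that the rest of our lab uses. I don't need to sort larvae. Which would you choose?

Switch balancers. Yours should be treated as an X;4 translocation. Bar and Tubby are on the large piece, while the X tip and rDNA ride on an unmarked fourth called Ts(4). A balancer male whose two fourths both carry sparkling has no Ts(4), so he lacks essential genes and dies. Extra bottles won't get around that. You can still find the matching females, because their other X supplies the tip, which makes the scheme look as though it is nearly working.

It isn't established that every lab's copy is affected. If the delay would really hurt your project, you can check by crossing balancer females to ci gvl ey sv males, backcrossing balancer daughters and scoring about 50 balancer sons. Markers in about half clear your stock. Markers in none, despite marked balancer sisters, mean you should assume the translocation.

Since you don't need Tubby, though, try rebalancing first. Allow a few generations to put the lethal over FM7c, and replace both fourths with the sparkling chromosome so that Ts(4) doesn't tag along.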